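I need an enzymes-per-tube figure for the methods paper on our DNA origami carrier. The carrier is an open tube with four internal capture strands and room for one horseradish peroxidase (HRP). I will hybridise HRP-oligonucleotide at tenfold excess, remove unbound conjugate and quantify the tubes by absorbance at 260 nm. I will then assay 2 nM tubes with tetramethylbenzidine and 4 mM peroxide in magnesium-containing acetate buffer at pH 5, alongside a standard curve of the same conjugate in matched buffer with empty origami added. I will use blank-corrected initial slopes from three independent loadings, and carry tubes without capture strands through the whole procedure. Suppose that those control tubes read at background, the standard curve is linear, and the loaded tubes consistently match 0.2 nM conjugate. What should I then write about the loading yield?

The tempting division is 0.2 nM by 2 nM, giving 0.1 enzyme per tube. That assumes an HRP inside a tube turns over as fast as one in solution.

The denominator should be sound. A tube of roughly 7,000 base pairs swamps one conjugate at 260 nm, and an imperfect extinction coefficient would shift the answer by tens of percent at most. Background readings without capture strands argue against carryover and nonspecific sticking. Bulk loss of tetramethylbenzidine onto DNA is also covered, since 2 nM tubes supply only about 30 micromolar phosphate and the standards contain origami too.

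Could the tube starve the enzyme? With substrate at a few hundred micromolar, diffusion through an opening ten nanometres wide should deliver around a hundred thousand molecules per second or more, against a turnover of perhaps a thousand. Peroxide at 4 mM is more plentiful still, so simple transport limitation looks unlikely.

The local chemistry is harder to dismiss. At 2 nM, tubes are about a micrometre apart, so conjugate in my standards is typically hundreds of nanometres from one. Captured HRP sits within a few nanometres of walls where phosphate approaches molar concentration. Magnesium screens that charge over a nanometre or two, but a snugly held enzyme is partly within that range. The walls could concentrate protons, alter substrate availability and bind the positively charged oxidation product, while several tethers could obstruct the active site. Adding empty origami reproduces none of this confinement.

I cannot confidently predict even the direction of the effect. A threefold enhancement would mean about 3 percent occupancy, and a fivefold suppression would mean 50 percent. Either would give linear standards and three agreeing loadings. Nor does tenfold excess guarantee full tubes, since entry may be hindered and any free oligonucleotide would compete for the capture strands.

I will write that the tubes showed peroxidase activity equivalent to 0.10 free conjugate per tube under these conditions, and that this does not establish loading yield. The enzymes-per-tube figure will come from a count independent of catalysis, using single-molecule colocalisation of labelled HRP with labelled tubes, corrected for the fraction of HRP carrying a detectable dye.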